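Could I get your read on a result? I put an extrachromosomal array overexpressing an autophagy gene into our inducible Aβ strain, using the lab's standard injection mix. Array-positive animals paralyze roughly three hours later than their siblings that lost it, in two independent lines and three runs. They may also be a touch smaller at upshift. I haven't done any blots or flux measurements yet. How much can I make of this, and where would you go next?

You have a reproducible effect of the array, but can't yet credit autophagy. Check the injection mix first: if it contains rol-6 (often listed as pRF4), you are comparing rollers with non-rollers. Inducible Aβ strains marked with rol-6 tend to paralyze later than those marked with intestinal GFP, so the marker could mimic protection in both your lines. Whether it does so from an extrachromosomal array is uncertain, and step 1 tests that. The smaller size matters too, because animals that are younger at upshift could easily paralyze three hours later.

I'd go in this order:

1. Make two or three control lines in the same Aβ strain with the same mix and total DNA, substituting empty vector for your gene. Compare each with its array-negative siblings. A similar delay implicates the marker or array burden.
2. Meanwhile, repeat with animals matched by developmental stage, and measure time to L4 in uninduced siblings. If matching removes the delay, timing is the likely explanation. Aim for 50 to 100 animals per group in each of three runs.
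3. Measure Aβ protein and mRNA in hand-sorted animals before paralysis. Lower mRNA suggests weaker induction or promoter competition, especially if both transgenes use myo-3. Lower protein with unchanged mRNA fits clearance.
4. If the effect survives, test whether atg-7 or bec-1 RNAi removes it, and measure flux with an LGG-1 reporter with and without lysosomal inhibition.

For now, I'd report that array carriers show delayed paralysis, with marker and staging controls pending.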